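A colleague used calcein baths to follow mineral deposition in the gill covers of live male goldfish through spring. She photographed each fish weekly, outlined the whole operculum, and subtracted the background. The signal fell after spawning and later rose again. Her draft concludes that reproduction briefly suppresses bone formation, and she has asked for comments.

The outline includes skin that bears breeding tubercles in male goldfish. On zebrafish jaws, dead tubercle caps take up calcein, lose it within a day through shedding, and restain after 7–14 days. Similar turnover could produce her curve despite background subtraction.

She should map tubercles in reflected light, combine their positions across all dates, and omit that area and its surrounding glow from every image. If too little remains, she needs confocal sections beneath the epidermis. The zebrafish findings may not transfer, so she should also check the dye's location in goldfish cryosections.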